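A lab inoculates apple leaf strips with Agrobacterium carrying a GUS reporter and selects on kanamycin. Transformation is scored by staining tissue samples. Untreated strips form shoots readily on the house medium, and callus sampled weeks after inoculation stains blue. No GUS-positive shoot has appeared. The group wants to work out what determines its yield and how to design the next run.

A transgenic shoot requires transformed tissue to survive and then regenerate. The success probability per explant is therefore p = t × r, where t is the chance of retaining transformed tissue and r is its chance of making a shoot under selection.

Staining callus informs t. Untreated strips, however, do not measure r, because they experience neither infection nor selection. If r is near zero, raising t through heavier inoculation achieves little.

It follows that media must be compared on inoculated, selected strips. Since r can depend on the particular auxin, compare indole-3-acetic acid with indole-3-butyric acid. Since it may peak narrowly, step each through 0.1–0.5 mg/L by 0.1 at several benzyladenine levels. Since it covers the whole path to a shoot, maintain each combination from preculture through shoot formation. Rank by independent GUS-positive shoots per inoculated strip.

Finally, n strips all fail with probability (1 − p)^n, approximately exp(−np). Setting this to 0.05 gives n ≈ 3/p, or 150 per medium at 2%.

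These doses come from sparse grapevine evidence, so confirm any apple winner in fresh batches.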